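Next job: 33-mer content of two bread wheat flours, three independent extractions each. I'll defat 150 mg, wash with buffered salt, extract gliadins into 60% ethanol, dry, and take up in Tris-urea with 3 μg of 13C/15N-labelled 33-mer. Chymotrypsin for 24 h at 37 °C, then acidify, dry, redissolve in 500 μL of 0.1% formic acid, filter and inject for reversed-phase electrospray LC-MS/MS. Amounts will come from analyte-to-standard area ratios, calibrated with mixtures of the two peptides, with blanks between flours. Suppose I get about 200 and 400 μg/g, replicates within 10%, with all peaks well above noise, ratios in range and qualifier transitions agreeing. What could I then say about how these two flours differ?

The obvious reading is that one flour contains twice as much 33-mer as the other, a gap far larger than the replicate scatter.

With no clean-up, could urea, Tris or other digest peptides suppress ionisation enough to create that gap? They would have to affect the native and labelled peptides differently. A 13C/15N-labelled standard co-elutes with its analyte and ionises in the same way, so if suppression halves one signal, it halves the other and leaves the ratio unchanged. That holds even if the flours suppress to different degrees. Urea and salts also elute largely near the solvent front, well before the 33-mer. Severe suppression could push peaks into the noise, but mine would be well above it, with ratios in range and agreeing qualifiers arguing against an interfering peak.

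The straightforward reading holds. I could report about 200 and 400 μg of 33-mer per gram of flour, released from the extracted gliadins, a real difference of roughly twofold.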